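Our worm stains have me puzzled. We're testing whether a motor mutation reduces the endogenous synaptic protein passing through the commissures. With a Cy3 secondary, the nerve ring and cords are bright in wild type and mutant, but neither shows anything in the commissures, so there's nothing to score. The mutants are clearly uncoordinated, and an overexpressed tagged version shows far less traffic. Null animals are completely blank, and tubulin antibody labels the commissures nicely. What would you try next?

I'd try tyramide amplification. The blank null shows your stain is specific, and tubulin shows the commissures are accessible. The sparse protein in transit is probably below Cy3 detection, while even impaired transport can keep the cords bright.

- Use biotinylated secondary (1:250, overnight at 4 °C), premixed avidin and biotinylated peroxidase (1:100 each, azide-free, 25 minutes), then fluorescent tyramide (1:50, 20 minutes), washing between steps. Success isn't guaranteed, so pilot on wild type with null and no-primary controls, tracing commissures with tubulin. Adjust primary dilution and development time until signal clears background without plateauing, then develop all genotypes identically. Tyramide is nonlinear, so avoid quoting fold changes.
- Use your existing slides to measure dorsal cord, ventral cord and motor neuron cell body intensities in stage-matched animals, blind and without saturation. A transport defect may deplete the dorsal cord and build up protein in the cell bodies. Around 20 animals per genotype from each of three stains is a reasonable start.
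- A snapshot can't distinguish moving cargo from stalled cargo. If you need traffic itself, tag the endogenous gene, ideally with cell-specific split GFP in DA or DB neurons. Image live on a spinning disk at about 3 to 5 frames per second, bleach a stretch of commissure, and count particles entering per minute.

Check that mutant axons reach the dorsal cord, since a guidance defect would also lower its signal. Redistribution of endogenous protein, together with your tagged traffic data, would make a good case for reduced transport, whereas commissures that are empty in both genotypes say nothing either way.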